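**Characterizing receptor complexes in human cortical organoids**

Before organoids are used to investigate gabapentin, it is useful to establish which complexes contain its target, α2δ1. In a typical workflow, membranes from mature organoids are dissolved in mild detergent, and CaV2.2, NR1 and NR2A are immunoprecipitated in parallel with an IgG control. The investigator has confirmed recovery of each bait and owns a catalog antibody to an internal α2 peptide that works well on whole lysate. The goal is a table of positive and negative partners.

The negative entries in such a table depend heavily on the detecting antibody. Lysate contains a mixture of α2δ1 forms, whereas a bait may collect only one. An antibody can thus perform well on lysate and the NR2A precipitate while overlooking the protein in neighboring lanes, creating false selectivity. The essential safeguard is to read every sample through separate epitopes.

First, obtain an α2 N-terminal antibody for scoring and a δ1 antibody for corroboration. Keep the catalog reagent for comparison only. Prepare one membrane per antibody from equal portions of the same reduced eluates, always including lysate and the IgG control.

Second, accommodate both chains. Mature α2 migrates at 140–150 kDa, but the δ1 polypeptide is only about 17 kDa, so transfer from a gradient gel to 0.2 µm PVDF. Select secondary reagents that will not reveal overlapping IgG chains. Photograph entire lanes and list possible α2 fragments near 75 kDa separately.

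Third, verify band identity on a saved portion of washed beads. Denature at 100°C for 10 minutes in pH 7.7 phosphate buffer with 0.5% SDS and 1% β-mercaptoethanol. After cooling, counter the SDS with octylthioglucoside at 0.65%. Incubate with and without PNGase F at 37°C for 18 hours, then apply both α2 antibodies. Expect digested α2 near 100 kDa.

Fourth, calculate internal signal divided by N-terminal signal from unsaturated exposures. If this changes between baits, rerun with equalized N-terminal signals. A persistent difference points to epitope recognition.

Finally, enter a positive wherever N-terminal α2 and δ1 consistently surpass IgG. Enter "no detectable association" only where the bait was recovered well and every probe is blank. Question any NR2A positive accompanied by an NR1 negative, because assembled receptors include NR1.

Support for this effect is narrow, and it may not occur in organoids. Sugars might hide the internal epitope, but only a band restored by digestion would favor that explanation. The extra probes are needed either way.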